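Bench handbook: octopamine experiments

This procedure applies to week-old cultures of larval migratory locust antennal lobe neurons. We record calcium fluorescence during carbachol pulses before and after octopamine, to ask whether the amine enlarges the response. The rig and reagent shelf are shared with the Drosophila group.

1. Use Cal-520 AM as the starting dye. Locust neurons quickly sequester and pump out several common AM indicators, so fly recipes may leave little usable signal.

2. Wash for 10 minutes in L15 with 10 mM HEPES (pH 7.3) to remove culture medium. Load in this solution at 8 µM for 90 minutes at 30 °C.

3. Rehearse a whole session, because loss rates are unmeasured. Spots suggest trapped dye, and fading without illumination suggests escape.

4. Test early and late dishes with 5 µM calcimycin, which bypasses receptors. If responses are weak or declining, fix the loading or shorten the run, since dye loss could hide enhancement.

5. Perfuse under dim light and record 10 baseline minutes to catch spontaneous activity. Give 1-minute pulses of 10 µM carbachol with 9-minute washes. Without octopamine, peaks should match and recover.

6. Finish with calcimycin as a reference. After background subtraction, report 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Inspect cells above about 110% for damage, but remember that potentiation may be real.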